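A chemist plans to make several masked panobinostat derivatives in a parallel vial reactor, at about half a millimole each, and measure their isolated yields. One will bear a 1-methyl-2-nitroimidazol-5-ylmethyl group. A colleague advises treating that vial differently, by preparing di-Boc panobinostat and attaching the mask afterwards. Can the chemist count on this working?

A route's yield is the product of its stages. For ordinary coupling, the masked alkoxyamine must be formed, survive until use, and react with the carboxylic acid. Experience shows that the nitroimidazole alkoxyamine is unstable, so that vial could give little product even while its neighbours succeed.

It follows that the nitrogen–oxygen unit and the mask should arrive separately, so that this reagent is never needed. Adding the mask last requires an alkylator, which in turn requires protecting the amine and indole nitrogens.

So yes, the advice works. On di-Boc panobinostat at this scale, alkylation gives about 70–85%, although its margin over coupling has never been measured directly.

Activate the di-Boc acid with carbonyldiimidazole (1.5 equivalents, dry THF, 4 hours), add hydroxylamine hydrochloride (2.0 equivalents, 19 hours), and isolate. Treat with sodium hydride (1.5 equivalents) in dry DMF at −5 °C for 10–20 minutes, then with the hazardous chloromethyl nitroimidazole (1.1 equivalents) for 18 hours at room temperature. Leave the reactor's heater off, because hydride in DMF can run away. Verify the oxygen-bound methylene by carbon NMR, then remove the Boc groups.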